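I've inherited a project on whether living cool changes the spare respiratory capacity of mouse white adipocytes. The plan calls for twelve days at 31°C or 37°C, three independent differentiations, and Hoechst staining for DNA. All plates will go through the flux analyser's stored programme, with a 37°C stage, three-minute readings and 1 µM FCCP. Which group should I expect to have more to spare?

What catches my eye is the stored programme. I'll spend days making two populations different, then examine both under conditions familiar to only one. Defaults tend to flatter whatever they were developed for. Peptide analysts meet this when the standard collision energy gives feeble diagnostic fragments from certain highly charged peptides, which do well with far gentler collisions.

My cooled cells will be the ones away from home. Warming appears to bring their basal respiration near its ceiling, though what sets that ceiling is unsettled, and controls also run faster at 37°C. I should therefore expect the cooled group to seem short of reserve, and I could easily blame adaptation.

But spare capacity is maximum minus basal, and those terms behave differently. The basal increase of around 2.5-fold holds at both temperatures. The increase in maximum shows at 31°C and can be hidden at 37°C. I'll split each differentiation so that both groups are assayed together at each temperature, after 90 minutes there without CO2. I'll treat a basal-to-maximal ratio near one in warmed cells as a warning, and judge reserve only once I have the 31°C comparison.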